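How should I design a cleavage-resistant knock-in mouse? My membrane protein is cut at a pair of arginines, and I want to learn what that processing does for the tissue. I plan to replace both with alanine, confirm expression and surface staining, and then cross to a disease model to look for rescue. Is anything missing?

You need evidence that the allele works in an animal. In mouse EpCAM, your design (R80A/R81A) causes severe gut leakage and death at two to three weeks, much like a knockout. Yet abundance and localization look normal, and the human equivalent dimerizes in cells. Changing just Arg80 to glutamine or leucine blocks most excess cleavage and gives milder, later disease. Whether double substitutions are safe in other proteins is an open question, so test yours.

First mutate only P1, the residue immediately before the cut. Co-express it with the protease and blot beside wild type. If it is still readily cleaved, try a conservative replacement of the neighbor and retest.

Next compare the first homozygotes with wild-type littermates, substrate knockouts and protease knockouts for survival, histology and tissue function. Your assays must distinguish the two knockouts. Resembling the protease knockout is a good sign, without proving the mechanism. Measure cleavage in tissue as well, since cells can overstate resistance.

Start with the single mutant, and keep anything resembling the substrate knockout out of your rescue crosses.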